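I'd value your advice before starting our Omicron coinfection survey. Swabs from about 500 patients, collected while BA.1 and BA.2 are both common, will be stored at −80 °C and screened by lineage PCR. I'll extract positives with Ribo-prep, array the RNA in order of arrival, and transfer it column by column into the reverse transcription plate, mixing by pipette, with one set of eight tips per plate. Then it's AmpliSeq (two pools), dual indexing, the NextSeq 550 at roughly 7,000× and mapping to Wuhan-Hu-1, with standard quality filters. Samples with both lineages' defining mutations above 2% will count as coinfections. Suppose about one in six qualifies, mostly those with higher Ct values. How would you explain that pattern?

The RNA from each swab remains separate until transfer to the reverse transcription plate. There, one set of eight tips serves every column, so each tip carries a film of earlier samples along its row, into both source and destination wells. Because samples are arrayed by arrival while both lineages are common, up to about half of neighbouring pairs will differ in lineage.

Carryover of roughly 0.1 to 1% matters little between equal loads. However, a sample at Ct 20 contains about a thousand times more RNA than one at Ct 30, so even 0.1% supplies half the template in the weaker well. At that carryover, a gap of only four to five cycles reaches the 2% threshold.

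The transferred RNA is then copied, amplified in both pools and given the recipient's indexes. Dual indexing, depth and quality filters cannot remove it, and it carries a full set of lineage mutations, just as a coinfection would.

Amplification errors also increase with scarce template, but they would rarely reproduce a whole lineage signature. True coinfections should be uncommon, probably around a percent or less, with no strong reason to concentrate at high Ct.

The likeliest explanation is therefore carryover on the tips, which becomes visible in weak samples. Use fresh filter tips for every sample and intersperse blanks. In any plates already processed, the minor lineage should tend to match a stronger sample earlier in the same row. Confirm candidates by re-extracting the stored swabs, since the arrayed RNA may also be contaminated.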